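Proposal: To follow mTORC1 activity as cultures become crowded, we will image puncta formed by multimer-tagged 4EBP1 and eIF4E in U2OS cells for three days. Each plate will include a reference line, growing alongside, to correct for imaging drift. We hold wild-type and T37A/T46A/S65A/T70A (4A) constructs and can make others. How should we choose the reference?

Review: A reference must ignore the process being measured, and mutants described as insensitive often respond anyway, because only their best-known input is gone. The "light-insensitive" AsLOV2 C450A domain can still switch under hours of blue light, probably through a second reaction of its pigment.

If crowding lowers mTORC1 activity and your reference feels it, you will divide away real biology as drift.

Don't default to 4A, which can still gain puncta upon mTORC1 inhibition, probably through other sites. Labs report differing results, so test it. Also build 4EBP1 with alanines replacing every serine and threonine or, as a less characterised alternative, the RAIP docking motif. Give each vehicle or 50 nM Torin1 for twelve hours, confirm that wild type responds, and choose a reference that scores equally high either way.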